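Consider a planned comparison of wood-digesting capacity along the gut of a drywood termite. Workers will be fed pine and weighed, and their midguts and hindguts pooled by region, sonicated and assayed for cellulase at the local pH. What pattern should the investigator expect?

Each sample combines the space of interest with its lining. Material bordering a compartment inflates its apparent contents whenever the two are processed together. Thus, cultures of crushed lymph nodes count bacteria caught in the outer capsule as having reached the interior.

Here, any wall cellulase will be scored as available to the wood, flattering the region with most in its tissue. In one beetle, this wrongly puts the midgut first. In at least one termite, though, most midgut cellulase is luminal, so the size of the error cannot be assumed, even if a drywood termite's flagellate-rich hindgut is likely to lead.

The investigator should assay contents separately from walls. Slit the segments, peritrophic membrane included, in about 100 µL of cold buffer, and rinse without scraping before sonication. Include particle-bound activity, calculate each region's luminal share, and trust whole segments only if those shares are similar.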